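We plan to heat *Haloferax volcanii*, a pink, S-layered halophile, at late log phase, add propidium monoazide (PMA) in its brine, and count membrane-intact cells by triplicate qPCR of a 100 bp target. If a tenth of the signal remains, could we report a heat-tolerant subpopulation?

Your count depends on a reagent crossing a coat, and whatever a reagent misses looks unresponsive. In fish retinas, cells under leftover eye jelly stain faintly, which probably explains some apparent gaps. Your protein S-layer might similarly keep PMA from silencing dead cells' DNA, creating false survivors.

So you couldn't yet. In *Halobacterium*, that layer apparently hinders entry, and salt weakens the dye. Killed cells shift by over 10 cycles only with both EDTA, which disaggregates the layer, and a long amplicon. Live cells keep their signal when sucrose supports them.

Your species needs its own validation. Try 5 mM EDTA for 10 minutes in 2 M NaCl, 25 mM KCl and 15% sucrose before PMA, and amplify about 580 bp. Require shifts near zero for live controls and at least 10 cycles for killed ones.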